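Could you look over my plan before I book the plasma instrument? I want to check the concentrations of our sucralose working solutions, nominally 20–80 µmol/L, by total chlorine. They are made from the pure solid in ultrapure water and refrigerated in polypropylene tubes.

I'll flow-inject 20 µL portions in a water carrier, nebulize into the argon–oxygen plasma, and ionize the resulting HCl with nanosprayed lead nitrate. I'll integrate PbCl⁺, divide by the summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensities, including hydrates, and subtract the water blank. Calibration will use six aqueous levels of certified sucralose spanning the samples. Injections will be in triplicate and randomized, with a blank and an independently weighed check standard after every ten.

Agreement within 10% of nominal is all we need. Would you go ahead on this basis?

Let's follow the chlorine from tube to detector and see whether anything treats samples differently from standards. Sucralose carries three chlorines, so we are injecting 60 to 240 µmol/L of chlorine. It is very soluble, nonvolatile and stable in cold water, which makes loss to polypropylene or precipitation in the refrigerator unlikely to approach 10%.

The plasma might convert it to HCl incompletely, and some HCl might stick to surfaces on the way. However, we calibrate with the same compound in the same solvent, so those efficiencies should cancel. Any carryover or drift should show in the interspersed blanks and check standards.

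Lead nitrate does more than capture chloride, since it also produces background ions. At unit resolution, hydrated PbOH⁺ has the same nominal mass as the main PbCl⁺ ion. That background also appears in the water blank, though, and a water sample entering a water carrier should barely disturb hydration. Chloride in the reagent is subtracted in the same way. Summing the reagent ions with their hydrates helps keep the denominator steady, and if HCl depleted them enough to bend the response, our six levels would show it.

Stray chloride in the samples would count as sucralose, but we would need roughly 6 µmol/L, or 0.2 mg/L, to shift the lowest solution by 10%. That is far more than we expect from ultrapure water and clean tubes, and there is no buffer or salt to supply it. Total chlorine also cannot distinguish intact sucralose from its breakdown products. That would matter in a stability study, but these mild storage conditions give us little reason to expect breakdown, and we are checking how accurately the solutions were prepared.

I would go ahead as planned and book the instrument. The remaining risks look small against a 10% tolerance, and the independently weighed standard covers an error in preparing the calibration. I am fairly confident that agreement with nominal would mean your working solutions are at the intended concentrations.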